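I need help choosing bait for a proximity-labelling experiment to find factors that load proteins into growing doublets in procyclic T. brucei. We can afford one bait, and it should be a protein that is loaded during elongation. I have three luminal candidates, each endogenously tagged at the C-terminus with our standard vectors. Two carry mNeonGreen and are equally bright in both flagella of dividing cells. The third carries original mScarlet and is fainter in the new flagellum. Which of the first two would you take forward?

Neither has yet been shown to load early in its native form. C-terminal tagging can make a late protein appear equally in both flagella, with convincing axonemal localisation. You could then spend your budget on the neighbours of a protein arriving at the wrong time. Loss of the regulatory 3′ untranslated region (UTR) or disturbed interactions may be responsible. The evidence is limited and qualitative, so check each candidate as follows.

1. Write down which UTR each construct replaces.
2. Make a separate N-terminal line for each gene, retaining its native 3′ UTR. This step matters most. Bear in mind that it usually replaces the 5′ UTR and can also affect the protein.
3. Use mNeonGreen at both ends, remaking the third candidate's C-terminal line. Original mScarlet matures slowly enough to make an early protein look late, so you may have rejected a good bait.
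4. Pick cells with two kinetoplasts, one nucleus and two flagella. The posterior flagellum is the new one.
5. Subtract background, divide each flagellum's intensity by its length, and calculate R = new/old. Treat very faint signals as uninformative.
6. Plot R against new flagellum length for every construct. R near one with both tags supports loading during elongation. R below one with only the N-terminal tag suggests late loading hidden by the other fusion.
7. Resolve disagreements in wild-type cells, using an antibody or electron microscopy of the structure. Check any enrichment in new flagella too. A C-terminal fusion that keeps the native 3′ UTR helps identify the cause: restored asymmetry points to regulation, while continued equality points to the tag. A related species gives only supporting evidence, since its biology may differ.

Choose a candidate whose early loading is supported by both termini or by a tag-free method. Then check the timing of the finished bait too, because the labelling enzyme is another tag.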